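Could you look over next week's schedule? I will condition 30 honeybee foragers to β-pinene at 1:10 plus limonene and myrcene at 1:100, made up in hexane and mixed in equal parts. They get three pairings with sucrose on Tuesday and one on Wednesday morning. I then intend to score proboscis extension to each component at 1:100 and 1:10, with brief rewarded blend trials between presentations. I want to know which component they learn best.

Begin Wednesday's tests with all three components at 1:1000, unrewarded, and only then move to 1:100 and 1:10. Its higher training concentration favours β-pinene, and in that opening round only the dominant component keeps up with the blend. In the later, stronger rounds all three keep up, so those scores would suggest equal learning.

Use spare bees to confirm that each odorant is learnable and distinguishable at 1:1000, or a detection failure could pass for poor memory. Keep your training schedule, and base the answer on the 1:1000 round.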